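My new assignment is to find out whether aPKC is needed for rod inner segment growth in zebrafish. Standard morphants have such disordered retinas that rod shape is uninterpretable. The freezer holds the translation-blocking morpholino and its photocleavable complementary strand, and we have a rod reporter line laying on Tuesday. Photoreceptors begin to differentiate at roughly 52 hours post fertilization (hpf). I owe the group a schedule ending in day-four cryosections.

I should irradiate at about 30 hpf, on Wednesday afternoon, giving a lead of 22 hours. Thursday morning feels safer for the retinal layers, but the cells would probably enter differentiation still stocked with aPKC. The freed morpholino must find its target, and the old kinase must then turn over. Even ten hours can be too short to produce a visible defect. That same lingering kinase should help the layers form after Wednesday's exposure.

On Tuesday I will anneal the strands at about 1:1, inject, and irradiate one dish at 5 hpf to confirm that our lamp reproduces the standard morphant. Another injected dish will stay dark until fixation.

Since the exact lag is poorly established, I will bracket 30 hpf with groups at 24, 36 and 42 hpf. The latest group with clearly shortened apical domains and orderly layers sets our protocol. A few fish from each will be stained for aPKC at 52 hpf.

I could lose half or more of the rods, so cell counts must accompany the shape measurements.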